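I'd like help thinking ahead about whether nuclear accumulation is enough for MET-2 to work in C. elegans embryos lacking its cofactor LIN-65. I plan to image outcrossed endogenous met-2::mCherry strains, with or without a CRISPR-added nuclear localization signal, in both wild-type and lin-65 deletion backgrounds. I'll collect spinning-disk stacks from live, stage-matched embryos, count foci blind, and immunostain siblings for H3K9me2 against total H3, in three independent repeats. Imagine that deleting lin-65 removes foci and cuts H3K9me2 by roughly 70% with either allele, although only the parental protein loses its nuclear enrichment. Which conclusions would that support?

The argument depends on separating two consequences of losing LIN-65, namely that MET-2 loses nuclear enrichment and that it stops working properly. If the first fully explained the second, restoring nuclear accumulation should restore foci and H3K9me2. In the imagined result, the added signal restores accumulation and rescues neither.

One concern is that the localization signal itself impairs MET-2, so that a defective enzyme hides a real rescue. It would have to remove much of the enzyme's function to do so. The design tests this in the wild-type background, where the two alleles can be compared directly. The signal-bearing protein forms foci and supports H3K9me2 that falls by 70% when LIN-65 is removed, so it is evidently functional and still dependent on its cofactor. A small change in baseline activity would not alter that reading, and a defect that happened to cancel rescue exactly is an unlikely coincidence.

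A second concern is that enrichment is a ratio. If LIN-65 also stabilizes MET-2, the protein could be enriched in nuclei yet scarce there. This would matter if nuclear abundance remained well below that of the parental protein in wild type. Nothing described suggests such a shortfall, and background-subtracted nuclear mCherry intensity from the same stacks will show it. Dispersal of foci alone should not be mistaken for loss of protein.

The results would therefore support the conclusion that nuclear accumulation is not sufficient for MET-2 to form foci or maintain normal H3K9me2 without LIN-65. LIN-65 promotes nuclear enrichment of the parental protein and also contributes something beyond that, such as complex assembly, chromatin targeting, stability or catalytic stimulation. The experiment would not distinguish those roles or show that foci are required for methylation, since both are lost together. Assigning the remaining 30% of the signal to MET-2 would need a met-2 null comparison.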